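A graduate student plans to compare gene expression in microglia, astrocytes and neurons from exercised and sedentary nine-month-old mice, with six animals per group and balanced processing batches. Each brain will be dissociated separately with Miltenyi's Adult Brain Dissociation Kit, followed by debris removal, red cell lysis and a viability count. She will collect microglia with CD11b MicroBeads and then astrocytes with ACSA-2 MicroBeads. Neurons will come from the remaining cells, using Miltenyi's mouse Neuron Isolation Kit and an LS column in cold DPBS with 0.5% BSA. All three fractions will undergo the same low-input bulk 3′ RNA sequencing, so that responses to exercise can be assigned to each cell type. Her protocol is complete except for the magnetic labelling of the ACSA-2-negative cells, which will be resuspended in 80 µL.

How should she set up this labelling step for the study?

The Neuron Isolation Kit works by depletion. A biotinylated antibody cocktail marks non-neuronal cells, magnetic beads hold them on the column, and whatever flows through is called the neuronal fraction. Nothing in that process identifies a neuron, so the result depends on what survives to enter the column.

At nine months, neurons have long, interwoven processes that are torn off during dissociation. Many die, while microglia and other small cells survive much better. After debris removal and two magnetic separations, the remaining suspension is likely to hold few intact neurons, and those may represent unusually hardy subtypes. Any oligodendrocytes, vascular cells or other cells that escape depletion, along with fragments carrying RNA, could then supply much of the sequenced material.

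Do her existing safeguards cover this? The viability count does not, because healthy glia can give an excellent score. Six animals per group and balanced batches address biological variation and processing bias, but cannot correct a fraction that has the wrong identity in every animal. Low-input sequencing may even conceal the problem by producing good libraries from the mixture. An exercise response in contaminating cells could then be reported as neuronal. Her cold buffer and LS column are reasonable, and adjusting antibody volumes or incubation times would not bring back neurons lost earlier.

Her low-input libraries should cope with a small yield, however, so the useful question is which other cells escape and whether she can catch them. Neither earlier selection targets endothelium or oligodendrocytes, leaving the cocktail to remove both. It may suffice, but purity varies between laboratories, so she needs to measure hers.

She should take a spare, age-matched brain through the whole sequence. A starting recipe is 20 µL of cocktail added to the 80 µL for five minutes, then 20 µL of anti-biotin MicroBeads for twelve minutes, both at 2 to 8 °C. She then makes it up to 500 µL, loads the rinsed LS column and collects the flow-through with two 1 mL washes.

By RT-qPCR, she should compare Cldn5, Pecam1 and Olig2 with Map2 in the input and flow-through. If endothelium persists, she should add 10 µL of CD31 MicroBeads alongside the anti-biotin beads. If oligodendrocytes persist, she should try anti-O4 depletion before the cocktail. Once those markers are strongly depleted, she can fix that protocol for all twelve mice.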